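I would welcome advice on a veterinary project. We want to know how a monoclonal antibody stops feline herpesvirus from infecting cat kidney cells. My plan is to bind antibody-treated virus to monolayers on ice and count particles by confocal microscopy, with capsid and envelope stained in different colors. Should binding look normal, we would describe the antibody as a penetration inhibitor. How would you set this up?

Normal binding on ice would not justify that description. With cytomegalovirus, the decoy PDGFR-alpha-Fc halves the particles fibroblasts retain at 37°C while apparently sparing cold binding, though the cold evidence is thin and unmatched. Whether your antibody behaves similarly is unknown, so run both temperatures together.

Preincubate one stock at one dose for two hours with antibody, buffer or an irrelevant antibody. Expose cells for 20 minutes on ice, 90 minutes on ice or 20 minutes at 37°C. Wash and fix half of each set immediately. Give the rest 100 minutes in warm medium containing the same treatment. Stain everything alike, count all particles per cell, and separately score the envelope-free fraction after the chase.

An immediate deficit confined to the warm cells means impaired attachment that ice misses. A deficit only after the chase means detachment or degradation. If ice shows a deficit at 20 minutes but not 90, shorten your cold assay. If counts hold throughout, keep your assay, and call the antibody a penetration inhibitor if the envelope-free fraction falls.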